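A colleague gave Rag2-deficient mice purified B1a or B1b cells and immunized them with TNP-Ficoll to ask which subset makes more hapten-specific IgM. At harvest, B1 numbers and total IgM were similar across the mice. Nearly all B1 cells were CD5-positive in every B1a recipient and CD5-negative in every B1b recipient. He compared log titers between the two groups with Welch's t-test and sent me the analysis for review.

His comparison is appropriate. Transfer labels become misleading when animals given B1a cells build up a substantial B1b population, whose antibody is then credited to the wrong subset. In that case, titers have to be interpreted against each animal's separate subset counts. Here, the harvest staining shows that every recipient kept the phenotype it received, so the labels describe the cells present. Reports of drift vary among laboratories, which makes that staining worth checking in each new cohort. For this one, he should report the group difference and its confidence interval.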